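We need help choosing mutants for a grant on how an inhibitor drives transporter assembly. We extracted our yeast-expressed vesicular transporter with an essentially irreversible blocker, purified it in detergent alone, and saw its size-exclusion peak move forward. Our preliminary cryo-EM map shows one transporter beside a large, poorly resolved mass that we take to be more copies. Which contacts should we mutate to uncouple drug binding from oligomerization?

A mutant list drawn up now could target contacts with a yeast protein, in a transporter that contains no drug. The peak shift establishes neither of the events you want to uncouple.

1. Obtain a sample with verified occupancy. Blockers that seem permanent in membranes can be missing after purification without them. Give purified material a molar excess of blocker, starting at 100 µM for two hours on ice. The lack of a proton gradient need not prevent binding.

2. Freeze that sample beside your current preparation, then compare pockets and conformations. This control matters because outcomes have been inconsistent across labs, and your protein might retain its early dose.

3. Identify the neighboring mass. Run a gel, note any color, and include the entire yeast proteome in a mass spectrometry search.

4. If it is a host complex, assess its relevance with colocalization and co-immunoprecipitation. It may be a useful alignment aid with no physiological role.

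Choose pocket mutations from supported ligand density, and propose oligomer mutations only if the neighbors prove to be transporter copies.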